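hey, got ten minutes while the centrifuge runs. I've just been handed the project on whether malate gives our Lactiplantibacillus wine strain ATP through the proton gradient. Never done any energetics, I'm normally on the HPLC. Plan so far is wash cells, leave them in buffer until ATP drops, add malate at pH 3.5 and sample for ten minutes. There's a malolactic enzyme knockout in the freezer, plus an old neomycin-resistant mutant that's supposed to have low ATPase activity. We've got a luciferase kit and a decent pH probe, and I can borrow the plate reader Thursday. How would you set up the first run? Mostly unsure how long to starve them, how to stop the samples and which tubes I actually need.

Start with parent and malolactic knockout, saving the ATPase mutant until you've verified it.

1. Before Thursday, starve washed cells (OD600 about 1, pH 6.5, 30°C), sampling every 30 minutes. Aim for 10 to 20% of starting ATP, probably one to two hours.
2. Run both strains with malate, without it and with 5 mM glucose instead, plus parent with malate and 50 µM CCCP to collapse the gradient. Use duplicates and match the solvent.
3. Equilibrate for five minutes at pH 3.5, then add 25 mM L-malate, also at 3.5, since an acid jump alone can make ATP.
4. Sample at 0, 1, 2, 5 and 10 minutes into nine volumes of boiling Tris-EDTA, pH 7.8. Heat for three minutes, then ice.

Glucose checks that starved cells can still make ATP by glycolysis. If the knockout (or later the ATPase mutant) responds much less than the parent, its flat malate trace is inconclusive.

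Save filtered supernatants for HPLC, because CCCP blocking the ATP rise only counts if malate still becomes lactate.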